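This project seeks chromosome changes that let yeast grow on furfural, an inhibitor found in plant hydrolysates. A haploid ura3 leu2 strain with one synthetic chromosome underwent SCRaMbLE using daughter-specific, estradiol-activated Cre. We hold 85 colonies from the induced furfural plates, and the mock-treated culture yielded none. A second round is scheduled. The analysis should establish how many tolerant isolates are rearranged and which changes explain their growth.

A quick report of 85 rearranged isolates could be two to four times too high. The mock treatment shows that growth depended on induction, but leaves background in the induced culture unmeasured. Recombination is often harmful, so mother cells and Cre mutants that avoid it are favored. The size of the error is thinly documented and may differ on furfural. We will treat the isolates as candidates, and rely chiefly on steps 3 and 4 below.

1. We will equip the parent with a heritable Cre reporter. URA3 and LEU2, both without start codons, will lie convergently between oppositely oriented wild-type loxP sites, downstream of one promoter and start codon. Inversion converts Ura+ to Leu+, and these sites do not react with loxPsym.

2. We will choose the induction length from a time course of switching and viability. Rough guides for nonsynthetic yeast are 1% switching without induction, 15% at four hours, and 30% at a day.

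3. In round two, we will select for switching and tolerance simultaneously, on leucine-free plates with the lowest furfural dose that prevents parental colonies. We expect few survivors, most of them rearranged.

4. We will genotype random isolates from each round, since even a switched reporter demonstrates only Cre activity. PCR primers will flank loxPsym sites, because inversions can predominate. Some PCR-negative isolates will be sequenced and examined for split reads and coverage changes. The rearranged fraction will be p + (1 − p)q, where p denotes the PCR-positive proportion and q the rearranged proportion of sequenced negatives. Each round will have its own estimate, counts and uncertainty.

5. We will assess causation by backcrossing to wild type and following tolerance with PCR tags that distinguish synthetic from native DNA. Linked changes, especially junctions shared by independent isolates, will be rebuilt in the parent. We will also measure expression near junctions, as an inversion can suppress a gene by detaching its 3′ untranslated region.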